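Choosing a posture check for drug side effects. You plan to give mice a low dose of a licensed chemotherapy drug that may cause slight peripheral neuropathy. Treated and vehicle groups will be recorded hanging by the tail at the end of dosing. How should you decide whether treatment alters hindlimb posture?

Most people would start by scoring clasping for about 30 seconds. That catches immediate closure, but a normal score leaves later changes unexamined. Mice heterozygous for an L-MPZ mutation have mild neuropathy and tend to remain spread for a couple of minutes before their legs narrow. Whether drug-treated mice do likewise is unsettled, so longer observation is a remedy to try.

Obtain approval to record six minutes without a break, ending early for distress. Define landmarks and frame sampling first, and mask treatment. Compare the groups' angles between the hindlimbs at 1–2 minutes and at 4–5 minutes, making the latter primary. Score both angle and clasping in the initial 30 seconds too.

If the groups clearly differ from the outset, switch to a short test with the measure that distinguishes them.

If they never differ, record a negative posture test without clearing the drug of causing neuropathy.

If they differ only late, add motor nerve conduction and rotarod testing (three five-minute trials, 20 rpm). Deficits support a motor cause, though treated mice might also hang more passively. In this case, keep the six-minute recording for later cohorts.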